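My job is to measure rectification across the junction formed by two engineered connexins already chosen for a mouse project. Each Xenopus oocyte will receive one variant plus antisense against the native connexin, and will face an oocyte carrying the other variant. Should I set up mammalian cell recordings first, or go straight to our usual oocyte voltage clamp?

I'd be working outside the proteins' eventual host, and that can change which partners they accept. An engineered connexin can self-couple in oocytes but not detectably in mammalian cells, for no known reason. It would mislead me if I were judging selectivity.

One of mine may well have that ability. But self-docking needs the same variant on both sides of the contact, and none of my pairings provides it. It can't contribute to my currents, and no variant will be rejected on these data. I'll go straight to oocytes, step the junctional voltage in both polarities, and compare the conductances.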